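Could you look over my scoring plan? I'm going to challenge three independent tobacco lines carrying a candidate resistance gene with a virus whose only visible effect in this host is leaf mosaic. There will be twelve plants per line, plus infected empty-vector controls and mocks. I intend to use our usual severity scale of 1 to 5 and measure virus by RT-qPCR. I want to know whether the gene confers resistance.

Use your usual severity scale as planned. A single rating can hide protection when it covers two symptoms and one stays severe while the other improves. Your plants show only mosaic, so the rating already describes that symptom alone.

Score all groups on the same days, and compare each line with the infected empty-vector controls by Mann–Whitney test. Divide the control viral load by each line's load to get the fold reduction. If independent lines have milder mosaic and less virus, conclude that the gene confers resistance.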